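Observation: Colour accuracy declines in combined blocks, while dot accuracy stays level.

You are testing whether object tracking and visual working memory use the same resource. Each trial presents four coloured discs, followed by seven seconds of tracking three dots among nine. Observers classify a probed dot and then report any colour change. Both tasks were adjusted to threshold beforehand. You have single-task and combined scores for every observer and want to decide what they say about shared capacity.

Suspect the schedule before concluding independence. Tracking occupies the middle of the memory trial, so observers can protect it and sacrifice colours. This can happen despite threshold adjustment and despite tracking being answered first. The dot response may further damage the colour report.

Rebuild the trial as follows, giving most care to the common start, common test and late question.

1. Begin both tasks in one display lasting about 1.2 seconds. Show the coloured discs while rings identify five of ten black dots.
2. Take away the rings and leave the discs white and stationary through several seconds of motion. Maintain at least 2.5 degrees between all objects.
3. Halt the dots and deliver both probes simultaneously. The ringed dot should be a target half the time, and the restored discs should contain one new colour half the time.
4. Only then disclose which question to answer, choosing randomly and accepting one response.

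Next, secure the comparison.

5. Keep these displays for single-task blocks, instructing observers which set to disregard.
6. Recalibrate speed and set size individually, with about 50 broadly spread and 50 near-threshold trials per task. Target 70%, expecting about 75% after practice, and do not shorten this stage.
7. Record around 250 responses per task and load from everyone.
8. Fit separate logistic regressions for each observer, including task, load and their interaction. Subtract dual from single logit accuracy, using logit(p) = ln[p/(1−p)].

Expect costs of very roughly 0.5 to 1 in both tasks, with tracking's somewhat smaller. Verify that baselines avoid ceiling and that the mean does not hide opposing individual patterns.

Few observers underlie this advice, and the separate contributions of timing, response count and target number are uncertain. Vary them singly if that matters. A joint start may also add encoding competition. For a question about storage alone, separate encoding remains useful, but unchanged tracking is then weak evidence.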